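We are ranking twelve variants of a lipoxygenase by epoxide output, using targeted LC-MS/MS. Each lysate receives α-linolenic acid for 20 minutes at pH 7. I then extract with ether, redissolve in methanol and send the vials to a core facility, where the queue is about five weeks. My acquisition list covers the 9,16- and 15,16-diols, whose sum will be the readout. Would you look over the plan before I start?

Send the extracts in dry acetonitrile, and have them kept at −80°C under argon. Unlike leukotriene A4, the 15,16-epoxytriene apparently can survive incubation and extraction. Weeks in methanol would convert survivors into a 1:1 pair of 9-methoxy-16-hydroxy adducts, which your list misses.

Hydrolyze a portion in dilute aqueous acid before counting diols. For anything stored in methanol, also quantify the adducts (mass 324, deprotonated ion m/z 323) and add them in.

The evidence comes from one enzyme system and acetonitrile storage is untested, so compare fresh extract with aliquots stored in each solvent.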